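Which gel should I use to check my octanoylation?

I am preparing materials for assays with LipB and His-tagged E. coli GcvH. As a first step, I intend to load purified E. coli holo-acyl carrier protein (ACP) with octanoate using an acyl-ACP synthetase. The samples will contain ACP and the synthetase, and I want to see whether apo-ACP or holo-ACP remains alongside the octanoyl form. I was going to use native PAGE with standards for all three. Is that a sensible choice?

Yes, native PAGE is the right choice. There is a point in this workflow where people wrongly dismiss SDS-PAGE on account of the small mass change, and it comes when the octanoyl group is transferred to His-tagged E. coli GcvH. That product runs visibly ahead of apo-GcvH on a 12% SDS gel.

Your samples contain no GcvH, though. The protein whose forms you need to distinguish is ACP itself, and native PAGE remains the better way to tell its apo, holo and octanoyl forms apart.

Keep SDS out of the samples and buffers. Run your three standards beside the loading reaction and a control lacking the synthetase, and assign each band by the standard that it matches. If holo-ACP remains, extend the loading reaction or add more synthetase. If apo-ACP is present, it needs converting to the holo form before it can be loaded. If the ACP runs as one band matching the octanoyl standard, purify it and use it as your donor.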